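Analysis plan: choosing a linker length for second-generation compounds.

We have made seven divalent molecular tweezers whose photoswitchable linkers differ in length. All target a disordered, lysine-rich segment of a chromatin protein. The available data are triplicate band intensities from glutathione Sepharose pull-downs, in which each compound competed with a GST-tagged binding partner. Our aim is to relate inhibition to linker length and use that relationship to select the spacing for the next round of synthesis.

Band intensities will not enter the model. These tweezers can adsorb to the resin and appear inactive, so a trend with length could reflect stickiness.

We will instead measure fluorescence anisotropy in solution. Labelled segment peptide (50 nM) will be preincubated with each tweezer (20 µM) before partner is titrated, because preformed tight complexes may resist displacement. Both concentrations will stay constant. We will plot apparent KD divided by uninhibited KD against length. Fine ranking is poorly validated, so spacings that confidence intervals cannot separate will advance together.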